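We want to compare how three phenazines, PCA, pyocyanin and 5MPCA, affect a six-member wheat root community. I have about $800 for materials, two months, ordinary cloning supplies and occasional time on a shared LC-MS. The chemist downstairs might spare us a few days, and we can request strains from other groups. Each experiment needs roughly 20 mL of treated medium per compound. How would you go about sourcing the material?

Buy PCA and pyocyanin, and spend the chemist's time on 5MPCA. At 100 µM, 20 mL takes only about 0.5 mg of each.

1. Order roughly 10 mg of pyocyanin and 100 mg or more of PCA, which doubles as starting material. Budget about $400, pending quotes.
2. Ask the chemist for 10 to 20 mg of 5MPCA by published N-methylation of PCA, and email groups that have made it.
3. Store it as dry, dark, frozen aliquots. It degrades, so check purity and lifetime in your medium by LC-MS, and redose accordingly.
4. As a fallback, request E. coli expressing phzA-G, phzM and a late-frameshifted phzS now, since Pseudomonas aeruginosa phzS mutant supernatants can lack 5MPCA. Grow it at 30 °C under selection. Results vary between labs, so check the filtrate by LC-MS. Add 5 mM dithiothreitol to boost activity, and compare with empty-vector filtrate matched for dithiothreitol and antibiotic, checking that all six members tolerate both.

I'd skip cloning it yourself, since you'd still have an unstable mixture of 5MPCA and its derivatives, with uncontrolled doses.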